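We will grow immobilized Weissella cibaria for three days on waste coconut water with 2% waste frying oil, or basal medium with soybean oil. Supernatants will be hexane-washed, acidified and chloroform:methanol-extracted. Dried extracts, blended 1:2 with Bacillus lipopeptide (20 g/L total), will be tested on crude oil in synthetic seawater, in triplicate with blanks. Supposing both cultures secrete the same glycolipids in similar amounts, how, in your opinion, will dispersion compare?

The two blends should disperse crude oil about equally well, and both should clearly outperform the blanks. Any gap is likely to be comparable to the scatter among triplicates.

The main question is whether the waste medium contributes surface-active material of its own, since used frying oil contains free fatty acids and partial glycerides. To separate the results, these would have to reach one extract in substantial amounts. The hexane wash removes residual oil and much of the fatty acid, which will be largely protonated in a broth soured by Weissella. Sugars and salts from coconut water mostly remain in the aqueous phase during extraction. Both cultures also contain vegetable oil, so some of the remaining carryover is shared.

Moreover, each blend contains about 6.7 g/L extract and 13.3 g/L of the same lipopeptide. A modest difference in extract purity therefore changes only a small part of the total surfactant. With the same glycolipids in similar amounts, the waste-derived extract should substitute for the basal-medium extract without appreciable loss of dispersion.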